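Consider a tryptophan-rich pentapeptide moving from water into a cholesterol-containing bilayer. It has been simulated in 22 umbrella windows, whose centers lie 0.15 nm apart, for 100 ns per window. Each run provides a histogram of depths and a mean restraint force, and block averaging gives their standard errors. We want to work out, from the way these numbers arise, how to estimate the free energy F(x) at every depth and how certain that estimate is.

Model F as a Gaussian process, and infer a histogram noise variance and a force noise variance alongside the kernel. The reason follows from what each observation contains.

Under bias Uⱼ = κ(x−cⱼ)²/2, window j samples a density proportional to exp[−(F+Uⱼ)/RT]. Hence −RT ln(counts) − Uⱼ estimates F plus a window constant, while κ(cⱼ−x̄) approximates F′ at the mean depth x̄.

Finite sampling perturbs both quantities. So do binning and the slope approximation. Moreover, the true F need not resemble the smooth curves favored by k = w² exp[−(x−x′)²/(2ℓ²)]. Treating these contributions as roughly independent gives

residual variance ≈ sampling variance + numerical variance + mismatch variance.

Block averaging measures only the first term, and only that term vanishes with longer runs. If we fix the noise there, the curve must explain the other two, which it can do by shrinking ℓ until the profile is spoiled. Since those terms are unknown, we estimate the total. Energies and slopes have different units, so each needs its own:

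C = K + blockdiag(σf²I, σd²I) + tiny jitter.

With r = x−x′, K contains k between values, kr/ℓ² between F(x) and F′(x′), and k(1/ℓ² − r²/ℓ⁴) between slopes.

Let H map window constants onto histogram values, with zero rows for slopes. Integrating the constants out gives P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. Omitting observation i from the data y leaves a residual (Py)ᵢ/Pᵢᵢ with variance 1/Pᵢᵢ, so the log predictive score is ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].

Add log priors, taking broad, data-scaled normals for ln ℓ, ln w, ln σf and ln σd. Sample with four dispersed No-U-Turn chains of 500 warmup steps and 1,000 draws, requiring R̂ < 1.01 and effective sample sizes above 200. Average the conditional means. Their covariance plus the mean conditional covariance gives the total uncertainty.

Independent noise remains an approximation with limited validation, and the bands tend to be narrow. Check for multiple modes or ℓ far below 0.15 nm, for wider bands with less data, and for agreement with well-sampled weighted histogram estimates.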